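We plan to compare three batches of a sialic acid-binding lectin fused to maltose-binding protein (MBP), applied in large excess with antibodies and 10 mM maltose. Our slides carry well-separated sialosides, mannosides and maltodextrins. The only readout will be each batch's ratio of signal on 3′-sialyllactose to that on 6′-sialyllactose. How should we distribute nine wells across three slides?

Your blocker faces printed ligands that bind the tag better than it does, which can let false signals through. Specifically, 10 mM maltose can leave MBP on maltotriose and longer maltodextrins. A full specificity screen would need the tighter competitor maltotriose, at 10 mM for binding and 1 mM for washing.

To mislead you, though, those spots must enter the calculation. Yours uses two sialosides that MBP doesn't recognise, and with protein in excess, binding elsewhere won't deplete the supply.

Keep your maltose buffer. Put each batch once on every slide, rotating positions, then subtract local background and compare the ratios within slides.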